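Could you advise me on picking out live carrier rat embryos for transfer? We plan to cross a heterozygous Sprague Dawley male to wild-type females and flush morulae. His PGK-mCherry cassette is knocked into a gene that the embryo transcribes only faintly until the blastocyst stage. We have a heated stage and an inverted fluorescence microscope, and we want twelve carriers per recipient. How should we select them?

Your marker has its own promoter, but it lives inside a gene with a timetable. A cassette placed like that can keep to its host's schedule, probably because nearby enhancers or chromatin influence it. Since your host gene comes on late, carrier morulae could still be dark, and you would throw them away with the wild types.

For rats this is only a suspicion. It comes from mice, where a paternally inherited PGK reporter becomes visible around the 8-cell stage at Pou5f1, but only in blastocysts at Sox2, in step with each gene's strong zygotic transcription. Detection therefore needs predicting locus by locus.

Take the blastocyst as your provisional onset. Culture a pilot batch in individual drops beside known noncarriers, image them twice daily at fixed settings, and then genotype each by PCR. Choose the earliest stage that separates carriers cleanly, which may be later than the first glimmer. Match your recipients to that stage, and check at every sort that about half the embryos are red.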